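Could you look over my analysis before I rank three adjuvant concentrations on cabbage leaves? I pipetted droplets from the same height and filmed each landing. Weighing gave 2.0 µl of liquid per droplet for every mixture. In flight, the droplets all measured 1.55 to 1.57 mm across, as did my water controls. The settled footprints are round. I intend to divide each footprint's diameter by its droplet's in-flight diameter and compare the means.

A droplet containing only liquid has diameter (6V/π)^(1/3), where V is its liquid volume. When pipetted surfactant droplets carry bubbles, they exceed that size, and dividing by the imaged diameter understates their spreading. Your 2.0 µl corresponds to 1.56 mm, which matches what you filmed for every mixture and for water, so air is not inflating your denominator. Go ahead with the ordinary spreading factor. Read the footprints at the same time after settling, average the ratios for each concentration, and report the change at each step with its uncertainty.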